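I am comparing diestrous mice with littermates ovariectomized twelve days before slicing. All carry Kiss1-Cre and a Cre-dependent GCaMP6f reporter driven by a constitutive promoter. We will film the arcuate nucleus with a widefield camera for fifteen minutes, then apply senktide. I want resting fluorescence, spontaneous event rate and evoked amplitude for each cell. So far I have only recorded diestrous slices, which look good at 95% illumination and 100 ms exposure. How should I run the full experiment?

Plan for the ovariectomized slices to be several times brighter at rest. Your present settings could saturate the camera when senktide arrives, especially as this tissue also tends to respond more strongly. The promoter does not protect you, because fluorescence depends on calcium as well as expression. The extra brightness can appear without evidently more indicator or more frequent events.

1. Before collecting data, pilot both groups with your strongest stimulus and inspect raw peak pixel values. This matters most, because clipped peaks cannot be recovered.
2. Since resting fluorescence is an outcome, begin every slice with a recording at one shared, nonsaturating setting. Subtract background and use event-free frames. Analyze cells as nested within slices and mice.
3. Keep a shared setting for events if the pilot allows it. If dimming the light buries diestrous signals in noise, hold exposure and gain fixed and vary illumination to match baseline histograms. Start with the 90th percentile of pixel intensity below about 30% of the camera's range. Diestrous slices may stay near full power.
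4. Write down every setting and measure the power delivered. Matching conceals the brightness difference, which you can approximate by comparing (fluorescence − camera offset)/(power × exposure).
5. Calculate ΔF/F0 = (F − F0)/F0, with F0 as resting fluorescence, and scale each cell's event threshold to its own noise. Treat amplitudes cautiously, since a higher F0 shrinks an identical absolute rise.
6. Confirm that peaks remain unsaturated and that adjusted baselines and bleaching are comparable between groups.

The evidence for this brightening comes from one laboratory and one reporter line, and its direction is surer than its size, so let your pilot set the power. Altered calcium homeostasis is a plausible but unproven explanation. You would need calibrated ratiometric or lifetime measurements to claim higher resting calcium, and a protein measurement to attribute the difference to expression.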